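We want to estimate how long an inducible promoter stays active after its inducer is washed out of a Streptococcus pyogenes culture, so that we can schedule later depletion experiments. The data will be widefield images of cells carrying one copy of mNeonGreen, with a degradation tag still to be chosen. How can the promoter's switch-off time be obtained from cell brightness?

Background-subtracted brightness F follows approximately dF/dt = s − (k + µ)F, with synthesis s, reporter loss k and growth rate µ. Thus s = dF/dt + (k + µ)F, which requires measurable F and known k.

The usual ASV ssrA tag fails the first requirement in at least one strain, leaving cells barely visible. LDD stays visible, but k is not zero: translation-blocked cultures halve in about three hours.

Single cells might differ, so measure k in spectinomycin-blocked cells beside untagged controls. Build LDD, and estimate hour-scale switch-off only if cells fade while remaining visible, including after a trial washout.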